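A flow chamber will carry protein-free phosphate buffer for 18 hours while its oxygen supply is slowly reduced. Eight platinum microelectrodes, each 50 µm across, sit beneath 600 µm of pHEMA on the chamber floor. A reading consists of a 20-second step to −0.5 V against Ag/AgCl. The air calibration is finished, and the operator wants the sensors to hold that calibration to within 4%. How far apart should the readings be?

Each pulse reduces oxygen at the platinum, giving a current magnitude I = SC, where S is sensitivity and C is oxygen concentration. Waiting a few minutes replenishes C, which makes that seem a sufficient interval. However, under thick pHEMA, repeated pulsing can increase S. Reading every 2 minutes can add about two thirds to the signal in a day, enough to hide a real decline.

Suppose each pulse adds k percent of the starting sensitivity. A run of duration T at interval Δt contains N = T/Δt pulses, so

I ≈ S₀C(1 + kN/100).

The percentage drift is therefore kT/Δt. Keeping it within a tolerance E requires

Δt ≥ kT/E.

Linear growth with pulse count rests on little evidence, and the mechanism is unproven, so apply the result with checks.

1. Start with k = 0.1% per pulse. Here, Δt ≥ 0.1 × 1,080/4 = 27 minutes, which allows 40 pulses at most.

2. Choose 60 minutes, or 30 if you need more points. This gel takes nearly 40 minutes to register 90% of a step, so faster reading reveals little more.

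3. Run at least three sensors every 30 minutes and three others hourly for 18 hours, in protein-free buffer at constant oxygen and temperature. Protein lowers sensitivity and could conceal the gain.

4. Average the last 5 seconds of each pulse and regress its magnitude against time. The model gives slope = I₀k/(100Δt), so k = 100 × slope × Δt/I₀, where I₀ is the initial magnitude. Agreement between groups supports counting pulses.

5. Recalculate the interval with your own k, and lengthen it if drift or spread is excessive. Frequently pulsed sensors diverge, which defeats a shared correction.

6. Bracket the real run with air-saturated readings. An increase points to pulsing drift, and a decrease points to fouling.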